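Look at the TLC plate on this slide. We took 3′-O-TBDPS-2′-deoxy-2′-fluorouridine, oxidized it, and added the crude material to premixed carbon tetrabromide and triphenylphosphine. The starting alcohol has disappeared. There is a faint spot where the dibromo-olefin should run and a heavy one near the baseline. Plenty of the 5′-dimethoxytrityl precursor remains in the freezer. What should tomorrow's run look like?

Tomorrow you should protect the base. Neither heating nor waiting will rescue that polar material, which may come from uracil attacking the aldehyde, although the mechanism remains a hypothesis. Stir your tritylated precursor in pyridine with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) at room temperature for 3–4 hours to cap N3. Only afterward remove the trityl, since an exposed hydroxyl would be benzoylated too. Repeat the oxidation and olefination on a small portion, anticipating roughly 50% yield. If polar material still dominates, check whether the benzoyl survived.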